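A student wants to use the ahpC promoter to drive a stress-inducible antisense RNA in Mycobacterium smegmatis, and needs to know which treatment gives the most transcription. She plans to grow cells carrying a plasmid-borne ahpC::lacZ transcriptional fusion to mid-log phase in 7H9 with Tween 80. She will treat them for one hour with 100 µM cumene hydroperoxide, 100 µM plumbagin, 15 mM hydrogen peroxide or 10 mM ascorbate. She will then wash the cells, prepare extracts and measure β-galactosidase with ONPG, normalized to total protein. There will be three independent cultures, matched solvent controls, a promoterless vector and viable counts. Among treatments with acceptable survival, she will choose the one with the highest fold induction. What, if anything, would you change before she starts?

Her final product is an antisense RNA, so the treatment only has to deliver transcription. Her assay requires more than that, because the cells must also translate a large message and assemble an active enzyme, all within an hour of oxidative stress.

Several possible problems are already covered. The promoterless vector accounts for plasmid read-through, the solvent controls account for the vehicles, and washing should remove most compounds that could interfere with ONPG colour. Plasmid copy number is unlikely to shift much in a fraction of a generation. Ascorbate can acidify the medium, but that would alter the explanation for any induction without making the transcript less useful.

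What remains is that these treatments are unlikely to burden protein synthesis equally. Hydrogen peroxide at 15 mM is a heavy dose, and it could stall translation or damage new enzyme while the promoter is strongly active. A milder treatment could then win simply because its cells still make protein. Viable counts would not reveal this, since cells can pause for an hour and recover on the plate. Normalizing to total protein would not help either, because most of that protein predates the treatment.

A recovery period might let the enzyme catch up, but it would mix induction with recovery speed and message decay. It would also move her further from the quantity she needs.

I would keep the cultures, treatments and survival criterion, but choose the winner by reverse transcription and quantitative PCR of the fusion RNA. She should amplify near the start of lacZ, where loss of untranslated message should distort things least, and normalize to 16S rRNA. Her one added control should be DNase-treated samples without reverse transcriptase, since leftover plasmid would count as transcript. I cannot say that the enzyme ranking would be wrong, but I am confident that RNA is the better basis for this choice, and the change is cheap now.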